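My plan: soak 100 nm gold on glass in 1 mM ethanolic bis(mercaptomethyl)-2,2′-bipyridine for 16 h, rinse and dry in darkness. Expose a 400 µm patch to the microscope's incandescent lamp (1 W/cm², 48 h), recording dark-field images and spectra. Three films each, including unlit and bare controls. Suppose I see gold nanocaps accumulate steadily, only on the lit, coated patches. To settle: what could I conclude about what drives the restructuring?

The obvious reading is that light and the molecular layer together restructure the gold, since neither produces nanocaps alone.

Lamp heating could undo a photochemical interpretation, because thiols make surface gold more mobile, and warmth might therefore reshape only the coated films. The patch would have to be substantially hotter than the dark controls for that to work. It receives only about 1.3 mW. Even if all of that were absorbed and only the glass carried heat away (about 1 W/m/K, over a 200 µm radius), the rise would be roughly 2 K. Gold reflects most of the light and spreads heat sideways, so the real rise should be well below 1 K, and it levels off quickly instead of building over 48 h. For a barrier near 1 eV, even a full kelvin speeds a process by only about 15%, so thermal restructuring would give nearly as many caps in the dark.

The first reading holds: I could conclude that the restructuring is driven by light, is nonthermal, and requires the adsorbed molecules.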